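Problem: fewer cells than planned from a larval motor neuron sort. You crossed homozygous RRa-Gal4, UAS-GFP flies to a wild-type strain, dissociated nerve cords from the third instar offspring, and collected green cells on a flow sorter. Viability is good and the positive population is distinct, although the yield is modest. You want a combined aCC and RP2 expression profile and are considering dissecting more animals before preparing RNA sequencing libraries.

Libraries made now could be labeled "aCC and RP2" while containing almost no RP2. Extra dissections would only collect more of the same cells.

Likely cause: Your cross left one driver-GFP chromosome per larva. Late in larval life, that dose reveals essentially just aCC, whereas two copies reveal RP2 as well. Seeing both neurons in embryos or first instars does not settle the matter.

Check: Fillet some offspring alongside homozygous stock larvae of the same age and rearing temperature, and stain for GFP and HRP. Score each muscle across hemisegments. Expect green terminals on muscle 1 in both groups, but on muscles 2, 9 and 10 only in homozygotes. Also look for RP2 behind aCC in intact cords. Do this before sorting again, because the effect is described only qualitatively and reports from other labs conflict.

Fix: Sort from the homozygous stock. If you need another background or transgene, breed the driver into both parents and collect only two-copy larvae for every comparison group. Do not substitute warmer rearing without testing that it recovers RP2.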